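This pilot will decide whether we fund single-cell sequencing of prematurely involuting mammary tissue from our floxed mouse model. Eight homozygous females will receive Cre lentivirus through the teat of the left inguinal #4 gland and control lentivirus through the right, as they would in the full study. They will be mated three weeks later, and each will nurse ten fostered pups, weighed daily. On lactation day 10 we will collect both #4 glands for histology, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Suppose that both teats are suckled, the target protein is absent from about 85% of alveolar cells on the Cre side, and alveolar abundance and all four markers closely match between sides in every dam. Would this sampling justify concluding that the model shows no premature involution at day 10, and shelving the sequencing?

A negative result here is only useful if the sampled gland had a fair chance to show the phenotype. Failed delivery or replacement by unrecombined cells would undermine that, but the protein is absent from about 85% of alveolar cells at collection. The remaining 15% might support their neighbours, yet the full study would have the same mosaic, so this is the model I would be paying to sequence. Taking the #4 glands is right, since those are the ones treated.

What else could the procedure do? Cannulation can damage a teat and cause involution through milk stasis, but both teats are suckled. Cre itself can be toxic, but that would tend to create a difference, and there is none. Ten fostered pups provide strong, standardised demand, which also sustains prolactin and might hold back a weak phenotype. That is normal lactation, however, and failure despite suckling is what premature involution means. Their weights tell me little about one gland, because the others can compensate, so I would rest the decision on the tissue.

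Could the control side be affected too? Both glands receive lentivirus and share the floxed alleles and the dam's circulation, so a match could in principle mean that both are regressing. But the injections were about two months before collection, leaving ample time for acute inflammation to settle, and nothing suggests a hypomorphic allele or a systemic signal. The ductal trees are separate, and early involution is largely controlled locally. Bilateral regression would also be visible in the material already collected, since collapsed alveoli, shed dying cells and high pSTAT3 look quite unlike full lactation.

Could I be missing the timing or a small effect? Earlier involution should leave reduced alveolar abundance, while ongoing involution should move the signalling and death markers. Agreement on all of these in eight paired comparisons argues well against a substantial effect. Later onset remains possible, but lies outside a claim about day 10.

So yes, provided those matching sections show ordinary lactating tissue, I would conclude with good confidence that this model shows no premature involution at day 10, and I would shelve the sequencing.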